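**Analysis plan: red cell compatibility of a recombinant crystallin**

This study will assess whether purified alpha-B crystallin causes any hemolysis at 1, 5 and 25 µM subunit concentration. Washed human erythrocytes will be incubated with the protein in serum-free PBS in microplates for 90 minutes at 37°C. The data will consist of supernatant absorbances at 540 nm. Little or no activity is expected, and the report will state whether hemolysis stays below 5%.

**Reference wells.** Bovine serum albumin (BSA) in the crystallin's buffer will define 0% lysis. Each dose will have both molar and mass matches because the proteins differ in size. PBS alone can overstate the background in test wells, since washed cells may lyse in it and added protein can reduce that loss. Every plate will also carry PBS-only and full-lysis wells.

**Primary outcome.** Percent hemolysis will equal 100 × (A_crystallin − A_BSA) / (A_full − A_BSA), with A denoting absorbance. Both matches will be reported. Agreement between crystallin and PBS will not be accepted as proof of inactivity, and plates lacking BSA will be repeated.

**Background checks.** Evidence for the size of albumin's effect is limited, so we will report PBS and its difference from BSA for each plate. If BSA readings substantially exceed time-zero samples, we will titrate BSA or repeat with fresher cells.

**Interpretation.** A slight elevation over BSA could reflect unequal protection. We will call it hemolytic activity only if it increases with dose and persists against a second inert protein.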